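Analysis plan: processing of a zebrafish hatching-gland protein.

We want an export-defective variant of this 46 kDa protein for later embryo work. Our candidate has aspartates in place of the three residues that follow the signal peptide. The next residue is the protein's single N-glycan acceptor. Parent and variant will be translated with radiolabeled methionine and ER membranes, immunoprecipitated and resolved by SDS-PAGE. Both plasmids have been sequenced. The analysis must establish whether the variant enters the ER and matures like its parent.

Glycosylation and cleavage will be scored separately. Sequencing cannot establish either, and an acidic stretch between the cleavage site and a nearby acceptor can leave a correctly cleaved protein without its glycan. We will not assume that removing the export motif exposes the site, since a parent protein can engage its receptor co-translationally and still be glycosylated. Glycan loss would put the variant roughly 2–3 kDa below the parent.

**Constructs.** We will add three references, each with glutamine replacing the acceptor asparagine. Reference A will be otherwise wild type, B will carry the aspartates, and C will carry a mutation that blocks signal cleavage.

**Eligible bands.** Reactions will be split for treatment with or without proteinase K, and only protected species will be scored. Precursor outside the membranes can enter the immunoprecipitate, and at 0.11 kDa per residue, a 22-residue signal peptide would mimic a glycan.

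**Separation.** All five products will share one gel, run until the 26 kDa marker exits.

**Decision rules.** Comigration of the variant with A and B, beneath the parent, will be scored as cleavage without glycosylation. Migration above B will be scored as glycosylation. Should A and B separate, C will show whether B has retained its signal peptide or merely migrates differently because of charge.

**Confirmation.** Parent and variant will receive Endo H or mock digestion. A downward shift identifies a glycan. An unglycosylated variant should remain stationary while the parent falls to about its level.

**Consequences.** If the variant lacks its glycan, we will first verify that A binds the receptor and is secreted. Motif function will then be judged from A versus B.

**Limits.** Support for this effect is narrow, findings vary between laboratories, and not all acidic variants are affected. We will repeat the check on embryo material with PNGase F before extending the conclusion to intact cells.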